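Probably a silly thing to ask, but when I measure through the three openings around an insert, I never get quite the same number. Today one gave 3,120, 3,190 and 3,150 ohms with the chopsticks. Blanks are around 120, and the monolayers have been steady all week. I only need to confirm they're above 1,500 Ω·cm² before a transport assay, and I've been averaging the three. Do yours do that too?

Yes, that's entirely normal with chopstick electrodes, and your readings agree very well. They span 70 ohms on a mean of about 3,153, so each is within roughly 1% of the average. Small changes in the depth and angle of the tips alter the current path, so the three positions rarely match exactly. Averaging them is the right thing to do.

Subtracting your blank leaves about 3,033 ohms, which you then multiply by the membrane area. For a 12-well insert of 1.12 cm², that gives about 3,400 Ω·cm², comfortably above your cutoff. For a 24-well insert of 0.33 cm², it would be only about 1,000 Ω·cm², so the insert size is what decides whether it passes.

To save calculating at the hood, turn your cutoff into a raw meter reading. With a 120 ohm blank, you need about 1,460 ohms on a 1.12 cm² insert, or 4,670 on a 0.33 cm² one. If your average clears the relevant number, go ahead with the assay.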